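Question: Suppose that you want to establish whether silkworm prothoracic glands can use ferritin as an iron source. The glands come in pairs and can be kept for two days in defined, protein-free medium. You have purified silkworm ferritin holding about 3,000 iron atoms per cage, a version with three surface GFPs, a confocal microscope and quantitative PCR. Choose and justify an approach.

Model answer: One particle here conveys thousands of units of the substance of interest. Any assay that counts such particles may miss a substantial supply, and attachments to their surface may disturb receptor recognition.

The GFP version offers one label per thousand iron atoms, so dark glands could lead to a false rejection of ferritin. In Drosophila, tagged ferritin can escape detection in glands that seem to obtain its iron. Neither weak labelling nor obstruction is proven there, and the risk in silkworms is an inference.

I would therefore test for relief of iron deficiency. I would starve glands of iron, confirm that endocytosis remains normal, and check that Alas, a transcript induced by heme shortage in flies, tracks their iron status. One gland of each pair would receive untagged loaded ferritin for 24–48 hours, and its partner medium alone. Washing and defined medium exclude outside transferrin. A fall in Alas that neither iron-free ferritin nor matched free iron reproduces would support ferritin as a source.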